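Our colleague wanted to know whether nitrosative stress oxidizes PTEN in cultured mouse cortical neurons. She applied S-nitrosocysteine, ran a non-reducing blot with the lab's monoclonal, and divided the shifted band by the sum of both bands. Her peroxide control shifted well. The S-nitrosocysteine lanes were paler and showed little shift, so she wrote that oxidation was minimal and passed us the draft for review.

First, she should remeasure the reduced band alone against total protein and report 100 × (1 − treated/untreated). S-nitrosocysteine can make oxidized PTEN nearly invisible to an antibody, so those pale lanes may hold oxidation that her ratio missed. A peroxide control cannot exclude this.

Because the effect is known from one monoclonal in rat smooth muscle, her neurons need checking. She should incubate portions of every lysate, free of excess alkylator, with vehicle, 20 mM DTT or 20 mM ascorbate. Restoration by DTT alone supports a disulfide, whereas restoration by ascorbate suggests an S-nitrosothiol.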